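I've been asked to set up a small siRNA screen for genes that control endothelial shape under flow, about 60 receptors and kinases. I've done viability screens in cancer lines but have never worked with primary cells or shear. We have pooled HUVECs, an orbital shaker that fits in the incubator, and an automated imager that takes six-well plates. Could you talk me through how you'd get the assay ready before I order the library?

I'd build the assay around showing that a control siRNA reliably changes shape on your shaker. Allow four to six weeks.

1. Bank one HUVEC lot and use passages 3 to 5, expanded in endothelial growth medium on gelatin or fibronectin. Unlike cancer lines, they senesce quickly and dislike sparse seeding.

2. Establish the response in confluent wells. Start with 2 mL at 150 rpm for 72 hours, alongside static plates. Shear depends on orbit and volume, so adjust speed until the outer cells align, then fix all three.

3. Image a fixed outer ring, avoiding the wall. The centre sees multidirectional flow and normally stays cobblestoned. Stain VE-cadherin and nuclei, then measure aspect ratio, angle to the local tangent and density.

4. Optimise transfection, starting with 10 to 25 nM siRNA and RNAiMAX, changing medium after four hours. Shake from 48 hours and confirm at least 70% knockdown at fixation.

5. Compare non-targeting siRNA with candidate positives, such as PECAM1, KDR (VEGFR2) and TEK (Tie-2), on three separate days. Basal medium can hide a hit: under laminar flow, KDR knockdown can impair alignment and elongation in M199 yet spare both in low-serum EBM-2, while TEK knockdown impairs them in either. This may differ on a shaker, so try both bases with matched serum and supplements, switching four hours before shaking, and favour the one that reveals more positives. Order once at least one positive separates consistently without thinning the monolayer, since cell loss alone changes shape.

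With a non-targeting well on every plate, you'll need about 13 plates per replicate, so check shaker capacity and incubator temperature under full load. Screen pools three times, then confirm hits with individual siRNAs.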